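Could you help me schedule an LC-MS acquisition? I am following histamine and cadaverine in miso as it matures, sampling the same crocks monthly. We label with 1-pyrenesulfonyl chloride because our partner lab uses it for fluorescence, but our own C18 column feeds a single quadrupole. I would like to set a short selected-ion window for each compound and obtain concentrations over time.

Keep histamine's channel open throughout the gradient for now. Its fully labelled form can appear at three quite different retention times, although cadaverine and other linear polyamines appear at one. A short window would silently discard the rest.

1. Label a histamine-only standard at several levels, along with a reagent blank. Monitor m/z 640 for the protonated product with two labels, and 376 to recognise incomplete labelling.
2. Accept the 640 peaks that scale with concentration and are absent from the blank. Your partners can check them near 486 nm, since these products do show excimer fluorescence. Support for exactly three is limited, so count them yourself.
3. Inject cadaverine separately. Histamine's last peak may follow it closely, so aim for a resolution of at least 1.5. Your detector distinguishes their masses, but coelution can disturb ionisation and would inflate cadaverine by fluorescence.
4. Cover every accepted peak and add their areas in both standards and miso. Otherwise, shifting proportions could resemble a maturation trend.
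5. Compare spiked-miso and solvent slopes, use standard addition before extraction if they disagree, and verify recovery independently.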